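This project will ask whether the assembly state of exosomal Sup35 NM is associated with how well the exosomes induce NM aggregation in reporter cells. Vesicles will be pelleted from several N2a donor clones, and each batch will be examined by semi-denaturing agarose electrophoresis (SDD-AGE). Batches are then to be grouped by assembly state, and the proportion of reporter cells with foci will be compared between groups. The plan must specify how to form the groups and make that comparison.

**Basis for grouping.** Batches will not be grouped on SDD-AGE alone. Sup35 NM exosomes that look alike by that method can differ markedly in small oligomers after cross-linking and SDS-PAGE. Placing them together could conceal the association we are looking for. SDD-AGE will serve to establish whether SDS-resistant aggregates are present.

**Samples.** Each batch will be divided, with an untreated, unsonicated portion reserved for the reporter cells. We will measure NM and total protein, and match the analytical portions for NM.

**Profiling.** Before any detergent is added, 10 µL of exosomes will receive 5 µL of 0.015% glutaraldehyde, for a final concentration of 0.005%. After 15 minutes at 37°C, the reaction will be stopped with 1 µL of 1 M Tris-HCl, pH 8, and analyzed by SDS-PAGE and immunoblotting. Profiles will be described qualitatively, as dominated by monomer and small oligomers or by larger multimers.

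**Background.** Every run will include exosomes from cells expressing only soluble NM. These produce a diffuse smear that is missing from the corresponding lysate, so lysate cannot substitute for them. Smearing alone will not be scored as aggregation.

**Confirmation.** Matching NM can leave roughly sixfold differences in total protein, and surplus protein may deplete the cross-linker. We will therefore equalize total protein with NM-free vesicles and repeat the profiling at 0.005% and at one lower and one higher concentration. Because this does not change packing within vesicles, further aliquots will be sonicated before cross-linking. Distinct NM bands are expected to survive.

**Assignment.** Contrasts that vanish at equal total protein will be treated as differences in cross-linking efficiency. Only contrasts that persist through both checks will define separate groups.

**Outcome.** Seeding will be measured directly by applying the reserved exosomes to reporter cells at matched NM input. We will fix the groups before viewing the foci counts, then compare them with donor clone as the unit of replication.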